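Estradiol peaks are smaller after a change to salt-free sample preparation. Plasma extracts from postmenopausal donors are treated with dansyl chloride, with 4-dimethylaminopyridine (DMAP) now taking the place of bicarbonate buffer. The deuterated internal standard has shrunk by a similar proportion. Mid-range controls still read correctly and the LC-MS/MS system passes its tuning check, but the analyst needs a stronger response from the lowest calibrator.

Suspect the base first. DMAP tends to leave dansylation about a third short of the buffer yield, and the shortfall exceeds half with pyridine-3-sulfonyl chloride. Controls still pass because the internal standard suffers equally. DMAP's usefulness with the activated aryl fluoride MPDNP-F does not carry over to these reagents.

1. Replace DMAP with an acetonitrile solution of quinuclidine free base, which should bring the yield back to the buffer level. Add enough to take up all the HCl formed.
2. Heat for 15 minutes at 60 °C, then vary time and base concentration in replicate spiked extracts to find a plateau.
3. Verify the fix, because it has not been widely tested. React equal estradiol amounts with quinuclidine and with buffer, and desalt both in the same way. The raw quinuclidine product area should be near 100% of the raw buffer area.
4. If peaks stay small, look for suppression by infusing finished derivative after the column during a reaction blank injection.
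5. Route early-eluting base to waste, and redetermine the quantification limit in plasma.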